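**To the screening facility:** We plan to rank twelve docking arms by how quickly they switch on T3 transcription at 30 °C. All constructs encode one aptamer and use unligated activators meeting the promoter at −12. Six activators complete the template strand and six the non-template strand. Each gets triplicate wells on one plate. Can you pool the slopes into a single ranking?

**Reply:** Your set contains two kinds of interrupted promoter. Enzymes can distinguish a break in one strand from a break in its partner, and replication won't average away a difference built into the constructs. A pooled ranking might therefore reject good arms because of the strand they complete.

We suspect the non-template group will be penalized. For T7 at 30 °C, that nick roughly doubles response times, for reasons still unproven, while a template nick at −12 behaves almost like intact DNA. T3 is related, but needs its own check.

Please add one arm built both ways, plus intact and activator-free controls with the same aptamer. We'll compare early slopes using one enzyme batch, and rank within each group meanwhile. If the template nick proves faster, rebuild all twelve with continuous non-template strands for the final ranking.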